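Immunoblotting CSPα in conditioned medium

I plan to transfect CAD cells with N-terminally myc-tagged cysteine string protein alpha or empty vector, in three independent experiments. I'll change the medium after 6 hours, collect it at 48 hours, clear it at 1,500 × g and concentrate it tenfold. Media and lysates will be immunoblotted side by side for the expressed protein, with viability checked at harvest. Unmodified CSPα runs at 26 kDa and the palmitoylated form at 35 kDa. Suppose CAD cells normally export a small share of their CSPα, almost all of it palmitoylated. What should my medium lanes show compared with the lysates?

I'll start with what the transfected cells will contain. CSPα is palmitoylated on its central cysteine string, which anchors it to membranes. Overexpression can outrun that modification, so I expect both forms in the lysate. Exported protein should travel mainly in small vesicles, which will remain in the supernatant at 1,500 × g and be retained by an ordinary centrifugal concentrator.

Could the myc tag change what gets exported? It would have to disrupt membrane targeting or create an export signal of its own. It is only about ten residues long, is not a signal peptide, and sits far from the cysteine string in the sequence. CSPα also does not depend on a cleaved N-terminal leader that the tag could mask. A subtle effect on the amount released is possible, but I see no good reason for the tag to change which form appears. A palmitoylated band in the lysate will show that the relevant processing works.

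I also wonder about leakage from cells damaged by transfection, since a little lysis can rival a small exported share. However, leakage should bring out the soluble, unmodified form too. Changing the medium, clearing debris and checking viability all help, and the band pattern provides its own check. If the medium reproduced the lysate's ratio of forms, I would suspect damage, but I would not expect that from healthy cultures.

So I expect the medium lanes to show a band at about 35 kDa, with little or nothing at 26 kDa, while the lysates show both. The tag may add a kilodalton or so to each. The medium signal should be much weaker per cell equivalent, although tenfold concentration will make the exported share look larger unless you account for the fraction loaded. Empty-vector lanes should be blank with anti-myc, while a CSPα antibody may also detect endogenous protein. That pattern would support preferential export of palmitoylated CSPα.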